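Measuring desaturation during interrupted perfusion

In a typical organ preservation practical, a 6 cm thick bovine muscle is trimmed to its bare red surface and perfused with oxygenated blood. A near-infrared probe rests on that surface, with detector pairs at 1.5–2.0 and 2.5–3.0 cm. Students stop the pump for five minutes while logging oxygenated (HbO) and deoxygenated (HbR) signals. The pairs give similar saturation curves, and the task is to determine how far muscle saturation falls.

On an intact limb, such agreement could conceal dilution by subcutaneous fat, which can dampen both pairs' responses together. Here, trimming has removed all overlying tissue, so the usual calculation applies and no adipose thickness analysis is needed. For each pair, compute SmO2 = 100 × HbO/(HbO + HbR). Subtract the value at the end of the stoppage from the value during steady perfusion. Report both falls as muscle desaturation, with the customary note that the signal includes myoglobin. Their similarity shows that either pair will serve for this preparation.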